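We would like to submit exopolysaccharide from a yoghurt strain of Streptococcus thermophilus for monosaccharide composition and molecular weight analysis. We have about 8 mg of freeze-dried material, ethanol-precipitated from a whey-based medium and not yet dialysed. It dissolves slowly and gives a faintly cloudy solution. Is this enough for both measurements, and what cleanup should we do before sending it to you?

Yes, 8 mg should cover both, provided enough survives cleanup. Composition typically takes 1 to 2 mg and molecular weight by SEC-MALS another 2 to 3 mg. However, an undialysed precipitate from whey can be mostly lactose, salts and protein, so you may have much less polysaccharide than the weight suggests. Slow dissolution is normal, and the haze is probably protein or incompletely hydrated polymer.

We suggest the following cleanup:

1. Dissolve everything in about 4 mL of ultrapure water, mixing gently overnight at 4 °C. Avoid sonication, which shortens the chains.
2. Add cold trichloroacetic acid to a final 12% (w/v) and leave on ice for an hour to precipitate protein.
3. Centrifuge at about 12,000 × g for 20 minutes at 4 °C. Keep the supernatant and promptly bring it to about pH 6 to 7 with NaOH to limit hydrolysis.
4. Dialyse in well-rinsed 12 to 14 kDa tubing against water for two to three days at 4 °C, with two changes daily. This step matters most, because residual lactose hydrolyses to glucose and galactose, which your polymer probably also contains.
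5. Freeze-dry in a preweighed tube and record the yield.

If you recover at least 4 mg, send it all, dry and tightly sealed, at ambient temperature. With 2 to 4 mg, both may be possible without repeats, so tell us which has priority. Below that, prepare another batch, ideally aiming for 20 to 30 mg of crude material. Please leave any final filtration to us, as filters can retain the largest chains.

If possible, also send uninoculated medium taken through the same precipitation and cleanup. Whey glycopeptides and yeast extract mannans can survive purification, and this blank shows which sugars came from the medium. Include the medium recipe, details of any heating and whether the culture was ropy.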